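What should a blank contain? Biochemists measuring a luminescent tag in delivery particles might choose buffer. However, particles without the tag can also generate light, possibly by weakly activating the detection enzyme, so the tagged protein is overestimated. In general, a blank missing the bulk material makes that material's effects look specific.

**Exercise**

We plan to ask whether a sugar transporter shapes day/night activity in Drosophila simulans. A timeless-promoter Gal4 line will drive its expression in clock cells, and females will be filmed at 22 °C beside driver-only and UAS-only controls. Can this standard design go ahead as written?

**Solution**

The parental flies are buffer blanks, since they produce no driven protein. The transporter's identity is the tag, and its bulk is the particle. Any response to bulk would be misread as transporter function.

In male D. melanogaster, unrelated proteins expressed with tim-Gal4 can shift day/night activity without altering period or rhythm strength, and parental controls cannot detect this. Expression burden is only a proposed cause, and in another species and sex the artifact is a suspicion to check.

First add matched UAS-lacZ and UAS-luciferase lines, each with and without this driver, and film all genotypes together. Comparing each driven line with its parents should show whether the artifact occurs here. Attribute a shift to the transporter only if it consistently differs from both unrelated proteins and its own parents.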